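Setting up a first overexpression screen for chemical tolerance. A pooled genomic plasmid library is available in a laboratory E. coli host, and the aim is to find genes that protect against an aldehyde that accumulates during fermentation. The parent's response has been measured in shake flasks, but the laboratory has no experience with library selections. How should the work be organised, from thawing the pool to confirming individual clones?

I would enrich the pool through a few short liquid passages, then confirm hits by moving their plasmids into fresh cells. Allow about a month.

1. Thaw on ice and take at least 100 viable cells per library clone. Recover for two to three hours with the plasmid antibiotic, count CFU, freeze aliquots and save a starting sample for DNA. Check insert sizes in about a dozen colonies.

2. Recalibrate the dose using the host carrying empty vector, with the medium, vessel and inoculum you will use for selection. Cells detoxify aldehydes, so density matters greatly. Aim for 50 to 70% slower growth, use fresh aldehyde, and cap vessels with ample headspace if it is volatile.

3. Start three library cultures at an OD600 of about 0.02, alongside empty vector with aldehyde and library without it. Maintain the antibiotic, and add inducer if the vector needs it.

4. Transfer into fresh aldehyde medium before stationary phase, for three to five passages, freezing each. Stop once the library clearly outgrows the control, as longer selection favours chromosomal mutants. If nothing separates, raise the dose by a quarter if both grow well, or lower it if both stall.

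5. Plate the survivors and sequence both insert ends from 20 to 30 colonies per culture. Different overlapping inserts are your strongest evidence. Sequencing the pooled plasmids against the starting and untreated pools will also reveal weaker hits.

6. Retransform each candidate into fresh host, and compare three transformants with empty vector, with and without aldehyde, across several doses.

7. Subclone individual genes to find the one responsible, then test it under fermentation conditions.

Selection on agar just above the control's inhibitory concentration is quicker if the aldehyde is stable and not very volatile, though it misses modest gains. Find that concentration on plates at your real plating density, starting well below the flask dose, since scattered cells may fail at a dose that a culture can clear together. Expect reductases such as YqhD among the hits, and measure product yield as well as growth, since they can drain NADPH or consume an aldehyde you want.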